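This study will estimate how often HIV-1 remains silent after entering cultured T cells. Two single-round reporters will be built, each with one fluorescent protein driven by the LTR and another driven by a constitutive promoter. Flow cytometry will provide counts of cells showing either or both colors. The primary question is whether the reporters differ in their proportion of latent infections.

Both designs will carry the constitutive cassette beyond the second tat/rev coding exons, sacrificing Nef. Insertion between the exons can starve the provirus of Tat and Rev, producing silence that reflects construction.

For each well of a dose series, we will calculate latency as 1 − (double-positive cells / all constitutive-marker-positive cells). Comparisons will be restricted to overlapping levels of total infection, because heavier inoculation lowers latency and confounds single-dose estimates.

As laboratories disagree about the positional effect, we will verify each construct's tat/rev transcript level against its parent before interpreting differences.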